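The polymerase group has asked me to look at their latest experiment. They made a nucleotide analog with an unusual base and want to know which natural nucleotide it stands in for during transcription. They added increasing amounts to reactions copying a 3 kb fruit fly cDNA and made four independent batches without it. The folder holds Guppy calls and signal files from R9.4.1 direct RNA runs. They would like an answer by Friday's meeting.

Reads like these have roughly one substitution in ten bases before anything is modified, and U fares worst. New errors can also land mainly on U when the altered base occupies C positions. Perhaps the pore's five-base footprint lets a modification upset a fragile U nearby, though that explanation is untested. Either way, totals by base could mislead me even after background subtraction. I'll save them for the dose-response slide.

My first job is a table of mismatches / (matches + mismatches), with one row per position and one column per sample. I'll see how closely the four analog-free batches agree at different depths, drop rows with too little coverage, and note how large a change noise alone can produce.

Next comes the part the answer depends on. Within each row, I'll subtract the analog-free mean from each analog sample, so a site that is always miscalled gets no credit for it. I'll sort by what remains and count reference letters in the first and last 5%, about 150 sites each if most rows survive. I want a letter that crowds the high end compared with both the low end and the transcript's own makeup.

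Then I'll try to break the result. Halving or doubling the cutoff should leave the same winner. Treating one control as though it contained analog should leave none.

For corroboration, I'll check whether indels climb with dose and whether dwell changes in five-base windows centered on the winner. I care about the size of that change, since abundant events make tiny shifts significant. Raw currents are worth a look, but they can miss real modifications.

On Friday I can offer a likely replaced base, without calls on single molecules. The approach is lightly tested and untrustworthy for 2′-O-methyl groups, so I'll ask for this transcript made with known analogs to see whether I identify those correctly.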